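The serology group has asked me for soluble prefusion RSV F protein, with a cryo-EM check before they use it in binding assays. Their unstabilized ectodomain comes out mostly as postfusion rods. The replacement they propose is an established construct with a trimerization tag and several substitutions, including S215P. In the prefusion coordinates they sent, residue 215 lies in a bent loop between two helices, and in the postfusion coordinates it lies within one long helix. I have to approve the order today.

I should order the construct as proposed, with the proline included. A proline disfavors any conformation that needs an unbroken helix through its position. That becomes a problem when the desired state needs that helix too. HSV-1 gB is the case I remember, because its central helix is straight both in the closed prefusion trimer and after fusion, and H516P strands it in a kinked, open intermediate.

The coordinates settle the matter for this protein. Residue 215 is already in a bend before fusion and joins a continuous helix only on refolding. The prefusion loop can accommodate the proline, while the rearrangement I want to prevent becomes more costly. This is the ordinary situation in which proline stabilization works, and I have no reason to design a replacement disulfide or switch to full-length protein in detergent.

I will express the ectodomain, purify it by affinity and gel filtration, and confirm binding to a prefusion-specific antibody. Then I will run the requested cryo-EM check with routine classification, compare the map with the supplied prefusion model, and hand over the batch if they agree.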